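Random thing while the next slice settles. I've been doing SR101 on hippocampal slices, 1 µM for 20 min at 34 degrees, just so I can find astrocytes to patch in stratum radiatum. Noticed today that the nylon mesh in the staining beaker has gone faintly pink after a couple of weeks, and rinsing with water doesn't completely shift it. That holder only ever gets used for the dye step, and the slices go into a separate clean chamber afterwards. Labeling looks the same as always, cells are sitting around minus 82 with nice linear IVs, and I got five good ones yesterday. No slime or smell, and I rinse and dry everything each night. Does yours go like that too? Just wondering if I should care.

No need to care, a faint pink tint is what you'd expect. SR101 is a sulfonated dye, and nylon takes up that kind of dye readily, much as it does acid dyes in textile dyeing. That's why water doesn't completely shift it.

The holder only ever sits in SR101 anyway, and unchanged labeling with cells at minus 82 and linear IVs says the prep is fine. Keep rinsing and drying it each night, and don't bother with bleach or detergent, since residue would be worse for slices than the stain. Just replace the mesh when it sags or frays, and go patch the next one.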